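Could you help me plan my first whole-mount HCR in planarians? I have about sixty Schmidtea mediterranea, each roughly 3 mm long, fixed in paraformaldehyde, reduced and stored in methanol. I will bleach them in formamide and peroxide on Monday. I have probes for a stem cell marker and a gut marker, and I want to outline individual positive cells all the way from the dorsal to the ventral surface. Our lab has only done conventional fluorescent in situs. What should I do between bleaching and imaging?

Most people would carry over the proteinase K step from their conventional protocol. In HCR, that helps penetration but does little for the brightness your outlines depend on. An SDS soak helps neither. Use DEEP-Clear S1, which substantially improves both and needs no accompanying digest.

1. Put the bleached worms in S1 for 30 minutes at 37°C, then wash in SSCT (5× SSC, 0.1% Triton X-100).
2. At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours.
3. Wash in HCR wash buffer four times, 30 minutes each, at about 23°C. Warm washes leave only around a third as much signal.
4. Rinse in SSCT, equilibrate in amplification buffer, and add 60 nM of each hairpin overnight at room temperature.
5. Wash for over an hour, post-fix in 4% paraformaldehyde, quench in 0.125 M glycine (ten minutes each), and rewash.
6. Mount in 80% glycerol. Scale S4 destroys the signal.

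Few transcripts have been tried this way, so inspect individual deep planes for each marker. Because cool washes are more permissive, run no-probe worms and biological negatives, such as irradiated animals for the stem cell probe.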